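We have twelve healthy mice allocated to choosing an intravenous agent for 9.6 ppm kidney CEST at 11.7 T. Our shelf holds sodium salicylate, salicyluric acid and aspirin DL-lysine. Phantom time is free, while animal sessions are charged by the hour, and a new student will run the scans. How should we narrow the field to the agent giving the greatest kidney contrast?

Notice that one of your candidates turns into another inside the animal. Any test outside the body omits both that change and the trip to the organ. Where the change is rapid, the trip may decide the ranking, so a cheap preliminary screen can eliminate the eventual winner.

Fresh aspirin would look blank in your phantoms, since it lacks the exchangeable phenolic proton. You would advance sodium salicylate, see a modest kidney signal, and never learn what you had missed.

In mice, esterases release salicylate from aspirin within minutes. Aspirin DL-lysine actually enhances the kidneys more quickly than equimolar sodium salicylate, and about three times as strongly, near 15% against 5%. It probably gets there more efficiently, although the mechanism is unconfirmed and the ratio is rough.

Drop salicyluric acid, a downstream metabolite with no contrast at this offset, and give the other two six mice each. Use phantoms just to set up the sequence. Have your student prepare fresh 300 mM solutions in sterile water, confirm that the high dose is tolerated, and inject 100 µL after a B0 map and baseline images. Pay for the full 60–70 minutes after injection, because both agents are below 2% at 6 minutes. Rank them by their rise over baseline at 30–40 minutes.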